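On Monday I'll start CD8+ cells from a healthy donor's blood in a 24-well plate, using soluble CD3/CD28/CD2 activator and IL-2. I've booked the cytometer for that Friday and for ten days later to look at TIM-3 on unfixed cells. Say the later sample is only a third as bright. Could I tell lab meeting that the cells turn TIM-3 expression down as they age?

I could only say that they display less of it. In this kind of culture, the surface signal sinks over those ten days while transcript relative to 18S and total protein relative to actin climb. Older effectors keep a bigger share inside, out of my stain's reach, so flow alone could give me the trend backward.

I'll save counted cells on both dates, blot equal numbers, and calculate total TIM-3 per cell and per actin, so that normalization can't fool me. Surface and total will each get their own graph.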